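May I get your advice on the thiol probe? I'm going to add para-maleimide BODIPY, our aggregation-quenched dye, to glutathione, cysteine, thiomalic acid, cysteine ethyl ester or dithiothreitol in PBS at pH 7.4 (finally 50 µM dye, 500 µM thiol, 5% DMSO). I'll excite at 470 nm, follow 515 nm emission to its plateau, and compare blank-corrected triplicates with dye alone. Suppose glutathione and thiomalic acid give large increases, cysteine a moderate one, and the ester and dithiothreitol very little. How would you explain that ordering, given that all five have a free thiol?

Your dye is dark because it aggregates, so brightening takes two steps: the thiol must add to the maleimide, and the resulting adduct must disperse in water. A free thiol provides for the first, while the rest of the molecule determines the second.

Could the weak responders simply be reacting poorly? That is unlikely with a tenfold excess at pH 7.4, read at the plateau. Cysteine ethyl ester has a more acidic thiol than glutathione, and dithiothreitol reacts readily with maleimides, whereas thiomalic acid forms relatively little thiolate. Reactivity would therefore not give your ordering, and oxidation would have to remove over 90% of a thiol before it became limiting.

I also considered whether the excess compounds could disperse the dye without reacting. These small, polar molecules have no substantial hydrophobic portion, and 500 µM is far below the concentrations at which hydrotropes usually work. They are much more likely to affect solubility once covalently attached.

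I would explain the ordering by the charge and hydration of the adducts. Thiomalic acid contributes two carboxylates, and glutathione contributes a large, hydrated peptide with a net charge of about minus one. Both pull the dye into water and make neighbouring molecules repel, giving large increases. Cysteine adds a small zwitterion, which improves hydration but provides little net repulsion, so recovery is moderate. Its ester replaces the carboxylate with a more hydrophobic group and has an amine that is only partly protonated, so that adduct stays largely aggregated. Dithiothreitol adds essentially no charge and may also link two dyes. The probe thus reports thiols that make it soluble, and the two dim samples have most likely reacted too. If you want confirmation, LC-MS should show adducts in those wells despite their weak fluorescence.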